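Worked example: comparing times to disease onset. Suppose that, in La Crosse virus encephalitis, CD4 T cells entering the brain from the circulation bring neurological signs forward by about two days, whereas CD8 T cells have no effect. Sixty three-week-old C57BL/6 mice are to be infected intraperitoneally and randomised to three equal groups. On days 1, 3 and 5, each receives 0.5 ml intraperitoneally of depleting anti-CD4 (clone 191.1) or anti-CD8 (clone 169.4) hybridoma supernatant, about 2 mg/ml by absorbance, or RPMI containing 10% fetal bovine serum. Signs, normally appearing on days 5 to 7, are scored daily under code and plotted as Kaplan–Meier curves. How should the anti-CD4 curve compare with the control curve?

Let's draw the timeline: infection on day 0, antibody on days 1, 3 and 5, and control signs on days 5 to 7. If CD4 cells bring signs forward, removing them should delay signs, provided we remove them in time.

Could antibody given into the abdomen miss cells in the brain? IgG crosses an intact blood–brain barrier poorly, so that would matter if the responsible cells already lived there. Ours arrive from the circulation. Intraperitoneal antibody reaches the blood within hours and depletes blood and lymphoid T cells over the next day or two, before substantial brain recruitment is expected. To mask the effect, many cells would have to enter very early or escape repeated dosing, and neither is likely.

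We should also look at the dose. Absorbance of serum-containing supernatant mostly measures serum protein, so we cannot assume each injection contains 1 mg of antibody. Unconcentrated supernatant might hold roughly 10–50 µg/ml, giving 5–25 µg per injection. But these mice weigh only about 8–10 g and have small T cell pools, so three doses of roughly 0.5–3 mg/kg of an effective depleting antibody should still remove much of the target population. A weak batch could shrink the delay, which makes it worth confirming depletion by flow cytometry with a non-competing antibody. The medium control reasonably matches the injected serum and volume.

So we expect the anti-CD4 curve, plotted as the fraction still free of signs, to sit about two days to the right of the control curve, with onset around days 7 to 9 instead of 5 to 7. The anti-CD8 curve should overlap the control. Our premise concerns timing only, so we expect the anti-CD4 curve to fall later but have no reason to predict that fewer mice ultimately become ill.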